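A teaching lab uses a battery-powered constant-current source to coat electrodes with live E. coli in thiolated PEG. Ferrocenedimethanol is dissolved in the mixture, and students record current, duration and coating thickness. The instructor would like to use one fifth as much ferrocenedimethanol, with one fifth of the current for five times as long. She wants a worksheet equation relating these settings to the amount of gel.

A quick application of Faraday's law predicts identical coatings, yet the slower setting may produce almost none.

Divide the current I into a part that ends in crosslinks and a part, Ic, that reoxidizes mediator reduced by cells. The meter gives Q = It, whereas:

useful charge ≈ max(0, Q − Ic × t).

At fixed Q, stretching the run fivefold gives the competing reaction five times as long to act. Once I falls to about Ic, nothing useful remains. Turning up the current alone is no cure, because mediator concentration limits how quickly the electrode can generate oxidant.

The worksheet should therefore fix concentration before duration. Begin at 5 mM, with a current the mediator can sustain. Check 0.5–5 mM over 10–120 s with bacteria present, graphing rinsed thickness against It separately by concentration and noting I/area. Use only concentrations well above those giving flat lines.

Poor growth is likely below roughly 2 mM, even at modest cell densities, but this apparatus needs its own calibration. The equation is qualitative, since Ic has not been measured directly.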